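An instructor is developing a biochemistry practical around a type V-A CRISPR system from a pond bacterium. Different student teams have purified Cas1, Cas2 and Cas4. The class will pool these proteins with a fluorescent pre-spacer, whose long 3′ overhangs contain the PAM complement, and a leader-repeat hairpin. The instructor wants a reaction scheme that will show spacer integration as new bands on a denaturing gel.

Integration bands arise only after long overhangs are trimmed, and separately purified type V-A Cas1 can shut down the Cas4 that trims them. Pooling the proteins, as some type I protocols do, can therefore yield no band. Since DNA stays trimmed once cut, the solution is to add Cas1 afterwards.

Treat about 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C, in pH 7.5 buffer containing 10 mM MgCl₂ and 1 mM DTT. Follow with 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Add EDTA and proteinase K before loading. A co-expressed, co-purified complex is the alternative.

Before class, adjust the Cas4 dose and time so that shortened DNA survives, because too little leaves it uncut and too much destroys it. Support for this order comes from qualitative gels of one system, so try both orders with the pond proteins. Include a no-Cas4 lane, and verify the integrase with a pre-trimmed substrate.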